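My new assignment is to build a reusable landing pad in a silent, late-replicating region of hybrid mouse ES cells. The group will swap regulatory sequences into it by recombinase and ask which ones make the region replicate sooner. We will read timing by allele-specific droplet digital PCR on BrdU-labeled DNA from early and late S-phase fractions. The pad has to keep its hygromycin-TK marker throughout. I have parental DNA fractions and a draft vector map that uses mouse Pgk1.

The promoter is the first thing I need to change. Mouse Pgk1 looks harmless, but even on a short marker it can pull a late domain earlier, probably through transcriptional elongation. That is a real change in the cells, so PCR will register it just as sequencing would, and it could imitate or conceal the effect of every sequence we swap in.

First, I will substitute human PGK, which supports hygromycin selection and leaves timing unchanged at most sites. I will verify it by sequence, since a map may say only "PGK."

Second, I will keep the transcript to about 2 kb, terminate it, and avoid facing it into a long gene. Even human PGK advances timing when it drives a very long transcript, and nobody knows a universally safe length.

Third, I will target just one allele and keep a line with the marker alone in the pad.

Fourth, I will place allele-specific assays in 50-kb windows across the domain and calculate T = log2(early/late) in biological replicates. The advance is (T of the edited allele minus T of its homolog) minus that same difference in parental cells. This removes natural differences between homologs. I will test each window and the domain mean.

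Fifth, I will require the marker-only line to stay within replicate variation. The direct evidence favoring human over mouse PGK comes from a single locus in one cell type, so our site needs its own check. Two fractions can hide small shifts in very late DNA. Since everything depends on this null, I will confirm it with multi-fraction Repli-seq.

Finally, I will look for readthrough by allele-resolved nascent RNA sequencing in control and test lines. If the control's timing moves, I will redesign the cassette. If a test sequence raises transcription, I will make a marker-free version before claiming that it affects timing independently.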